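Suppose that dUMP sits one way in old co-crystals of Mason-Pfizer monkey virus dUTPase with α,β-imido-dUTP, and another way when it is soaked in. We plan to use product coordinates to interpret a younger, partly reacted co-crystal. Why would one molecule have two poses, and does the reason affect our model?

The poses do differ, by a phosphate rotation and a shift of about 1.5 Å, but the cause is unsettled. Water attacks the α-phosphorus and inverts its geometry, so product made in the site might retain that arrangement. Alternatively, conditions in an old drop might impose the pose wherever the dUMP formed. The pose therefore doesn't prove an intermediate.

The model can be derived without choosing a cause. A young crystal's map averages uncleaved and cleaved ligands. Only the uncleaved ones carry the leaving group, so its occupancy gives their fraction, q. Hence:

ligand density = q × substrate density + (1 − q) × product density.

For this sum to explain the extra peak beside the α-phosphorus, the product must have an atom there. The old co-crystal pose supplies an oxygen, whereas the soaked pose supplies nothing. Pentacovalent phosphorus also fits the peak, but accounts less well for the faint leaving group.

Keep matching co-crystals for upwards of 4 days, verify that their leaving-group density is gone, and put their dUMP into the sum.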